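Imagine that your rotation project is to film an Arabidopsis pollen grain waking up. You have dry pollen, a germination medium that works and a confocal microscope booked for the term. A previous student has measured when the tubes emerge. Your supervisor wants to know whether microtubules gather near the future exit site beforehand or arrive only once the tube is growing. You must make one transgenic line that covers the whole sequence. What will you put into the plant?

Most of you will say fluorescent tubulin, because it works in leaves and roots. In the grain, it gives you mostly a featureless glow, although antibodies reveal arrays there. Even a pollen isoform, under its own promoter and in its own mutant, behaves this way. Nobody has established why. Certain fusions, such as mScarlet-TUB9, do label tubes, so you could wrongly conclude that microtubules form only after germination. EB1 fusions will not save you, as they sit in the cytoplasm or the vegetative nucleus.

What you should use is the microtubule-binding domain of MAP4. Put mCherry on its N-terminus, drive it with the pollen promoter LAT52, and transform wild-type plants. Choose a moderately bright line with filaments in grains and tubes, and make it homozygous. At that level, germination, growth and fertility should be normal, but measure them.

The evidence here is narrow, and laboratories have had mixed results. So stain wild-type pollen for β-tubulin, compare both stages, and reject lines that bundle too much. Healthy growth alone proves little, since tubes grow almost normally without microtubules.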